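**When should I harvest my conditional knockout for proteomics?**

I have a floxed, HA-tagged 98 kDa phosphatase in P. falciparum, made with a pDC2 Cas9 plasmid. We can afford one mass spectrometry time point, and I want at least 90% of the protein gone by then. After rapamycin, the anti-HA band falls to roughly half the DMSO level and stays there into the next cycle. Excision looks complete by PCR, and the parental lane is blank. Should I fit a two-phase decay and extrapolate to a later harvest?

**Best answer:** Find out what the remaining band is before fitting anything, because your phosphatase may already be gone. Common pDC2 plasmids encode 3xHA-Cas9, which can stay expressed after brief selection. It runs near 168 kDa and can give a presumed breakdown product near 95 kDa. If that product merges with an equally bright target, total loss reads as a plateau at one half. Your parent has no Cas9, so its blank lane cannot exclude this. Harvesting needlessly late could fill your dataset with secondary effects.

1. Look for HA on Cas9 in the plasmid map. If there is none, this explanation does not apply.
2. Obtain a line expressing the same Cas9 and no other HA protein, perhaps one edited at another locus. This is the control that matters most.
3. Load it with the parent and your DMSO and rapamycin samples, all stage-matched. Confirm excision by PCR in those same cultures.
4. Run the gel far enough to split 98 from 95 kDa, and image the entire membrane. The Cas9 control must show the 168 kDa band to be informative.
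5. Take as your phosphatase the band that is missing from both controls and disappears after excision. A band shared with the Cas9 control and unaffected by rapamycin probably comes from Cas9.
6. Back this up with anti-Cas9 and a PCR for retained plasmid, bearing in mind that the antibody may miss a fragment. If the bands will not separate, switch to a phosphatase antibody, another tag or a verified Cas9-free clone.
7. Now repeat the time course, measuring only the target. The fraction remaining is (target/loading control) with rapamycin divided by (target/loading control) with DMSO. Harvest at the earliest suitable stage where this is 0.10 or less.

The fragment's identity is inferred from limited evidence, and how often Cas9 persists is unknown, so let your own controls decide.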